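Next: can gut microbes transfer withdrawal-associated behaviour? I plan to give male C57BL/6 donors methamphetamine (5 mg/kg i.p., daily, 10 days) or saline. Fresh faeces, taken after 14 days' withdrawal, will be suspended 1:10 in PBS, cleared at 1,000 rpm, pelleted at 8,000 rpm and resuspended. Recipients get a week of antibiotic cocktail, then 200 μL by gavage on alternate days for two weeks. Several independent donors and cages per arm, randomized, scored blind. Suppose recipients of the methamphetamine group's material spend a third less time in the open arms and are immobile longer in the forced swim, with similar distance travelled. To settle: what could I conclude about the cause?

The slow spin removes debris and the fast spin collects bacteria, so recipients get mostly microbial cells, with most dissolved material discarded in the supernatant. Could methamphetamine come along and act directly? Its half-life in mice is roughly an hour, and 14 days is hundreds of half-lives. Even allowing for slower release from tissues, the faeces would hold traces at most, which pelleting would reduce further. That is nowhere near an active dose.

Both arms share the antibiotics and gavage, and replication across donors and cages guards against one unusual community driving the result. Similar distance travelled argues against sedation or general debility.

I could therefore conclude that methamphetamine exposure followed by withdrawal changes the faecal microbial fraction in a way sufficient to increase anxiety-like behaviour and passive coping in antibiotic-treated recipients, with the transferred microbes the most likely cause. Which organisms are responsible, and how much of the donors' own withdrawal behaviour they explain, are questions for the next experiments.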